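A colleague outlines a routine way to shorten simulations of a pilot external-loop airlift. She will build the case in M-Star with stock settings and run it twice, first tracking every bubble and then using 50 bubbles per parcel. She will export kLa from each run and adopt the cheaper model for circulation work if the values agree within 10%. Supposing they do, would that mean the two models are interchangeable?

Calling them interchangeable would overlook the loss of about half the liquid velocity. By default, parcel force grows with the square root of bubble count, which weakens circulation while kLa rises only a few percent.

To reproduce individual tracking, she should set the third-law coupling exponent to 1 and keep parcels small. Should that prove unstable at industrial scale, she can use 0.9 without counting on full recovery. Measurements should settle which setting is more realistic. Approve the plan once it includes the new exponent and a separate comparison of time-averaged velocity.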